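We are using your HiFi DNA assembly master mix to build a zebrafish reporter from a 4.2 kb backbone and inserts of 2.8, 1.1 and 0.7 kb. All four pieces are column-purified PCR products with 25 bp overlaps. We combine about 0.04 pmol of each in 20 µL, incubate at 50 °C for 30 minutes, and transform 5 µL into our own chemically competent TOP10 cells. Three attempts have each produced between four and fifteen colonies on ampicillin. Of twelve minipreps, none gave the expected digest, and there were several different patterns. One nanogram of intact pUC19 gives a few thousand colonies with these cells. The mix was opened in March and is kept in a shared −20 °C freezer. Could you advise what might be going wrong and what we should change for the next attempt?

The likeliest limitation is your competent cells. A few thousand colonies from 1 ng of pUC19 is only a few million cfu/µg if you plated everything, whereas a four-piece, 8.8 kb assembly calls for at least 10⁸, preferably 10⁹. With so few transformants, you tend to recover small, misassembled products.

For the next attempt, we suggest these changes:

- Use commercial high-efficiency cells suited to larger plasmids, such as a DH10B derivative. Add 2 µL of assembly to 50 µL of cells, recover for an hour in SOC and plate everything.
- Extend the incubation at 50 °C to 60 minutes, as usual for four fragments. Your equimolar amounts and 25 bp overlaps are appropriate.
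- Check each fragment on a gel and gel-purify any with extra bands or primer dimers. These can survive column cleanup and carry the overlaps, which could explain your varied digests.
- Treat plasmid-templated PCRs with DpnI, since any ampicillin-resistant template can give colonies. Compare your digest patterns with those expected from the templates.
- Confirm that each overlap is unique, because repeated elements such as polyadenylation signals can join the wrong ends.

The mix is a less likely cause, but you can test it by assembling the positive control, or a previously successful pair of fragments, alongside your reporter. Transform both reactions into both batches of cells. If only the commercial cells work, competence was the problem. If the control fails even in those, replace the mix. If only the reporter fails, concentrate on its fragments and overlaps, using PCR across each junction of the diluted assembly to look for a missing join.

Should that still give nothing, fuse the 1.1 and 0.7 kb inserts by overlap PCR to make a three-piece assembly, and grow at 30 °C if deletions recur. Screen by colony PCR, including the smaller colonies, and confirm by whole-plasmid sequencing.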